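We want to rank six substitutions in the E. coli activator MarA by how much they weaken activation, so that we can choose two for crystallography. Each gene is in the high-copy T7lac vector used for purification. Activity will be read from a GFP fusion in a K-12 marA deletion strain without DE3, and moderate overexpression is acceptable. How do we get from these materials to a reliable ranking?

Fluorescence depends on both the activity and the amount of MarA, so ranking activity requires equal amounts. That calls for adjustable expression.

Subcloning seems necessary because the host lacks T7 polymerase. However, a regulator may need only hundreds of molecules per cell, and weak transcription from many plasmid copies can exceed that. If this transcription crosses the lac operator, IPTG should control it. Host polymerase is the presumed source, though that is untested and evidence across vectors is thin.

It follows that you should try the existing plasmids before spending a week cloning:

1. Grow reporter transformants with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG.
2. Harvest at OD600 0.6 and immunoblot equal total protein.
3. Choose a dose for each variant that matches wild-type abundance at a low dose.
4. Measure fluorescence at those doses, each with an empty-vector control, since uninduced cells may contain MarA.

Rank only variants of similar abundance, or you may crystallize one that was merely scarce. Subclone if protein is undetectable or ignores IPTG.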